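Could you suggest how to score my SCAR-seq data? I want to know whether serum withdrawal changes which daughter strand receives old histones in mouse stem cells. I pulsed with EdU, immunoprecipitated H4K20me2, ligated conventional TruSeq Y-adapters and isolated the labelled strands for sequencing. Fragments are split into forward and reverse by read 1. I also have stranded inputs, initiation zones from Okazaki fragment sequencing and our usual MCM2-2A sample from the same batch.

Use the ordinary partition score, (F − R)/(F + R), where F and R are your forward and reverse signals. That score needs negating when the counted read represents the complement of the nascent strand, as is reported for IDT xGen UDI-UMI adapters. You used conventional Y-adapters and counted read 1 from the labelled strand, so that correction does not apply.

1. Compute counts per million per strand in 1 kb windows, smoothing over 30 windows on either side.
2. Subtract the matching stranded input, and replace negative values with zero.
3. Drop windows in which both strands are below 0.3 counts per million.
4. Calculate the score and average it around your initiation zones for each condition.

A profile that is negative on the left and positive on the right means that old histones favour the leading strand. Your MCM2-2A sample provides the routine check, since it should show this shape strongly. Then compare the cultures with and without serum, reading any difference as a change in relative occupancy of the two daughter strands.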